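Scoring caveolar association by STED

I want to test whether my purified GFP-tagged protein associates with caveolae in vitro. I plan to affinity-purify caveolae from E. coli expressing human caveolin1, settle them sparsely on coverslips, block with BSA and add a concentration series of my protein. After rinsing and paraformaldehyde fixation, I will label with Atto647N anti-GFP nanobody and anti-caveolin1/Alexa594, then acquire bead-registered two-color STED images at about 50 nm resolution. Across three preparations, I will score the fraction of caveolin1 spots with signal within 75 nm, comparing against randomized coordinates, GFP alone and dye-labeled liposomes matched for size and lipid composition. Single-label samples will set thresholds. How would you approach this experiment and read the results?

I start with whether the protein can reach the relevant surface. Caveolin1 vesicles in E. coli bud into the cytoplasm, so their exterior should display the cytoplasmic face of caveolin, as a cytosolic partner would encounter it. They are roughly 50 nm across, which makes 75 nm a sensible scoring distance once antibody size is included. STED will not establish molecular contact, but sparse deposition, bead registration and randomized coordinates should distinguish association from chance proximity.

Next I consider false signal. Atto647N can stick to membranes, but the GFP-alone sample receives the same nanobody and should reveal that. Single-label samples address crosstalk. Formaldehyde fixes pure lipid vesicles poorly, but the liposomes carry their own dye, so I can see whether they remain as discrete spots and score only those retained. Rinsing may remove weakly bound protein, which mainly limits what a negative result means.

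The larger question is what these particles represent. Treating a purified vesicle as a caveola assumes it carries the features a partner would recognize. Mammalian caveolae have a cavin coat and membranes containing cholesterol, sphingolipids, phosphatidylserine and phosphoinositides. The bacterial particles lack cavins and mammalian caveolin modifications, and consist mainly of phosphatidylethanolamine, phosphatidylglycerol and cardiolipin around the caveolin. A true caveolar protein could therefore fail to bind, while a basic or curvature-sensing protein could bind through bacterial lipids. The matched liposomes address the second possibility well, but no control here can supply the missing components.

I would run the experiment as planned, with one precaution in interpretation: treat it as a test of binding to caveolin1-containing bacterial vesicles. Concentration-dependent association above all three controls would make me reasonably confident that caveolin1 promotes recruitment. Similar binding to liposomes would suggest lipid or curvature recognition. A negative result would carry a substantial risk of missing association with native caveolae, so I would not use it to rule that out.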